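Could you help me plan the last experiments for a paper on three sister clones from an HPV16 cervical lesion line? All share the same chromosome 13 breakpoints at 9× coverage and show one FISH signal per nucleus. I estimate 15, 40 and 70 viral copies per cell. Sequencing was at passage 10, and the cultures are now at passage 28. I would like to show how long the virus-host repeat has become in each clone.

First establish whether the extra copies belong to that repeat at all. The clones could instead differ in a head-to-tail viral array, whose two host junctions are easily missed and whose FISH signal need not appear separately.

1. Return to passage 10 stocks, or remeasure the current cultures, because copy numbers drift.
2. Calculate flank copies as ploidy × flank depth / baseline depth, minus unamplified alleles. A viral excess is suggestive, but continue even where the numbers agree.
3. Probe Southern blots for HPV16, using a noncutter to reveal episomes and a single cutter to separate junction fragments from 7.9 kb units. For each clone, multiply total copies by junction signal / total viral signal. These are the values to compare.
4. Comb and counterstain DNA, labeling virus and chromosome 13 flank differently. Classify around a hundred viral fibers per clone, including purely viral tracks.
5. Test the blot values against the highest alternating counts, since breakage shortens arrays. Do not convert fiber frequencies into copy shares.

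Report any virus-only array separately, leaving its location open.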